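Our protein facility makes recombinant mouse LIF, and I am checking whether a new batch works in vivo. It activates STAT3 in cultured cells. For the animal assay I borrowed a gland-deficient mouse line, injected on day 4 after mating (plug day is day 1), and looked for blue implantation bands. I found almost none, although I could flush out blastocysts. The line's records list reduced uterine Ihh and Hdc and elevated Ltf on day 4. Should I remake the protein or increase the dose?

Keep the batch for now and check the assay's timing. Those records suggest a weak progesterone response on top of the gland defect. Such a uterus may finish priming a day or so late, and even fully active LIF can fail if it arrives before then.

1. Before using more protein, measure Ihh, Hdc, Fst and Ltf in mutant uteri on days 4 and 5, with day 4 controls as the reference. You are looking for the first three to rise and Ltf to fall. Serum hormones and receptor staining can miss the delay.

2. Dose on the day that best matches the reference. For day 5, use 50 µg intraperitoneally at 09:00, then give blue dye and collect on day 6.

3. Collect vehicle-injected mutants alongside them, since occasional unaided implantation would flatter your batch. Include a trusted LIF lot, and confirm sites by COX2 staining around the embryos. If supplies permit, repeat the day 4 dose in parallel. Success on day 5 alone would show that timing explains your failure.

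4. Judge the batch on attachment and treat decidual quality separately. Even when day 7 rescued mutants are properly matched to day 6 controls, they can have less Bmp2 and Wnt4, and vessels in the normally avascular primary decidual zone.

5. If you need a decidual endpoint, test longer priming through diapause in mutants and controls. Remove the ovaries on the morning of day 4. Inject 2 mg progesterone subcutaneously every day from day 5 to collection, adding 25 ng subcutaneous estradiol and 50 µg LIF on day 9. Read attachment on day 10 and decidualization on days 11 and 13. Recovery would not establish that pregnancy can reach term.

Only one mutant line underlies this schedule, which makes step 1 essential. If the progesterone targets stay low, choose another line for your assay.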